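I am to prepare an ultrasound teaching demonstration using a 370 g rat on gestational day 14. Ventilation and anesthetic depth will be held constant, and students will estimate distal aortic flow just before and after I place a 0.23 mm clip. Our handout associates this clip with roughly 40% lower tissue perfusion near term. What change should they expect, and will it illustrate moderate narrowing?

Anesthetic drift is the obvious concern, but depth will be held steady.

The handout, though, describes the end of a process whose beginning we will watch, and recovery can hide most of an initial drop. During simulated digestion of some lipid formulations, aqueous drug plummets and then partly returns, so the last sample conceals the trough. Near-term perfusion is our last sample, probably lifted by compensation. Students expecting 40% would see a much larger fall and blame their technique.

They should expect about 85%, since this gap nearly closes off aortic flow on placement. To show a 35–40% reduction, I will start at 0.43 mm. Beforehand I will calibrate with a distal flow probe, recording ten minutes before clipping and five after, and adjusting the gap in small steps.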